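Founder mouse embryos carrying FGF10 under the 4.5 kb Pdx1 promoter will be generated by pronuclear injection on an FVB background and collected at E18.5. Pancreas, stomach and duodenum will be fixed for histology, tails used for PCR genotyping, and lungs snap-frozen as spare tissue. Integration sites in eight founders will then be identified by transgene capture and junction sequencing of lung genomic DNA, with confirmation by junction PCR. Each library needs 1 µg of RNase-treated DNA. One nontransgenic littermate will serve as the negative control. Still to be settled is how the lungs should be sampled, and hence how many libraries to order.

The number of libraries depends on whether one lung extract can represent a founder's integrations. Material is not limiting. An E18.5 lung weighs a few tens of milligrams and is densely cellular, so it should yield tens of micrograms of DNA, ample for a 1 µg library and confirmatory PCR. FGF10 does shape lung branching, but the Pdx1 promoter directs expression to the posterior foregut, and altered lung growth would not move an insertion anyway.

Mosaicism is the strongest argument for sampling lobes separately, because injected DNA often integrates after the first round of replication. Those events still occur within the earliest cleavages, and their descendants mix extensively in the epiblast before any organ is specified. The lung then arises from many progenitors, making confinement of an insertion to one lobe improbable. It also contains foregut endoderm, as the pancreas does. An insertion common enough to drive a pancreatic phenotype should therefore be present throughout the lung, although its frequency may differ.

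Capture does not recover every informative sequence equally. Tandem arrays will contribute mostly internal and copy-to-copy reads, and probes against mouse-derived sequence will also retrieve the endogenous loci, leaving true flanking junctions as a minority. Even so, 1 µg represents roughly 170,000 diploid genomes, so an insertion carried by a tenth of the cells supplies about 17,000 copies of each junction before library losses. Recovery then depends on read depth and mappability, neither of which improves by dividing the organ. Because the aim is to identify sites, read counts need not reflect cell fractions, and the littermate and junction PCR already address false calls.

Each embryo's lungs will accordingly be frozen together, homogenised and extracted as a single sample, with no separation by side or lobe. Nine libraries will be ordered, eight from founders and one from the nontransgenic littermate. It is very unlikely that finer sampling would reveal another site of consequence.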